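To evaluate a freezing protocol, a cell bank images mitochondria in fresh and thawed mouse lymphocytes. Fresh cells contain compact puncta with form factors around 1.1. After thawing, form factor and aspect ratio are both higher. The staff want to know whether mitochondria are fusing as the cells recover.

The fresh cells already score close to 1, the lowest value that perimeter²/(4π × area) can take.

**1. Why do the two increases fail to demonstrate fusion?**

A round body becomes less round whether it lengthens or constricts to divide. Buds, dumbbells and unresolved neighboring fragments can raise both indices, so both may climb while mitochondria get smaller.

**2. Which measurement would distinguish the explanations?**

The staff need size from an independent method, ideally transmission electron microscopy at the same interval after thawing. They should measure the widest span of about 100–150 profiles per condition from several mice. Because slices meet mitochondria at random angles, they should compare distributions as well as means per mouse. Reduced spans support fragmentation, and increased spans with continuous tubules support elongation.

**3. What can they conclude today?**

They can say only that thawed mitochondria are less circular. The reversed reading rests on modest evidence from macrophages and cannot be assumed for lymphocytes. Sizing will test it, while any claim about fusion rates requires filming living cells.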